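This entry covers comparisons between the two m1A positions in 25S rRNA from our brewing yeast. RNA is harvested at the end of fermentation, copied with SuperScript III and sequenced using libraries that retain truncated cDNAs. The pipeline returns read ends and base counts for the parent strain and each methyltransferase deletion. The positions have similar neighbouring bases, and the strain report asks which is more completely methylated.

1. Calculate s = a + (1 − a)m, which counts both signs of m1A. Here a is the fraction of reads covering the 3′ neighbour that end there, and m is the mismatch fraction at the site.
2. Correct for the matching deletion's background, because stops and mismatches have other causes too.
3. Enter each occupancy as "between s and 100%", assuming equal recovery of stopped and read-through cDNAs. **Do not rank the sites, even provisionally.** The enzyme can copy m1A correctly at a rate that differs between similar-looking sites, so equal occupancies can give severalfold different signals. Extra reads cannot fix this, and oligonucleotide curves may not transfer to rRNA.
4. Run nucleoside LC-MS with an isotope-labelled standard on 25S rRNA purified from the sequenced preparations. Multiply m1A/A by the adenosines per molecule. Digestion pools the sites, so use each single deletion to measure the remaining one.
5. Check that the two values sum to the parent's total, since a deletion might affect the other site. Rank them only if their difference clearly exceeds the roughly 10% error.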